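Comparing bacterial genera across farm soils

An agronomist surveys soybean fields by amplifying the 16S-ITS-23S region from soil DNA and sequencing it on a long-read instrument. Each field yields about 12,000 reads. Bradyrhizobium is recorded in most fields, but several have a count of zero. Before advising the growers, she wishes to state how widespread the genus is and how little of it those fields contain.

The familiar 95% limit for a zero count, 3/N, would give 0.025%. It accounts only for sampling. The full expression is approximately 3/(N × r), where r is the organism's recovery relative to the community. With long amplicons, r can be so small that a genus constituting 10% or more produces no reads, even though it is detected in other samples. Read depth, positive fields and modest safety factors therefore cannot support a ceiling. Of the following steps, the third matters most.

1. Process a mock community from extraction to classification, preferably using local soil isolates, and confirm that every member appears. Success applies only to the strains tested.
2. Search for losses in the analysis. Classify reads before length filtering and denoising, and examine unassigned variants and neighbouring genera. An empty search leaves failed amplification possible.
3. Examine the same DNA with different primers. Use either short-read 16S sequencing or targeted qPCR paired with total bacterial qPCR. Include known positives and extraction blanks.
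4. Where this assay finds the genus clearly above the blanks, record a long-read false negative. Where it does not, use its validated detection limit, expressed as a fraction of 16S copies, as the ceiling.
5. If no independent test is possible, withhold any percentage. State: "Bradyrhizobium was not detected in approximately 12,000 long-amplicon reads. This technique can overlook abundant genera, so the result demonstrates neither absence nor rarity."

The proportion of positive fields is a minimum. Any missing genus also raises the apparent shares of the others and makes the soil seem less diverse.

Evidence for severe dropout is limited and varies among laboratories, and its cause and frequency are unsettled. Readers should use the first step to check their own system. Where recovery of the relevant strains has been measured, a limit based on depth remains reasonable.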